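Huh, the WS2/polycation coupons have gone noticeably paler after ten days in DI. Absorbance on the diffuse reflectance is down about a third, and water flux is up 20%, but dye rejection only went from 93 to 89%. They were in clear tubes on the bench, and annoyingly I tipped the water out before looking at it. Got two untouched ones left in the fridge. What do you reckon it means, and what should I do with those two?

Most likely the WS2 has been oxidising to soluble tungstate, helped by light and dissolved oxygen. That fits the fading and higher flux, while the remaining flakes and polycation could still reject most of the dye. Passage has risen from 7 to 11%, though, so the change may matter. Detachment is the runner-up and worth checking first, since a coating that has never been dried may lift even in still water. Reflectance isn't linear in loading, so don't read it as a third of the WS2 lost.

The fridge pair can tell you a lot, especially if they're still in their original water:

1. Keep that water. Before disturbing it, look for floating film or sediment, and inspect all the coupons for bare patches. Check its pH and conductivity against your DI. Save some for tungsten by ICP, both whole and after a 3 to 10 kDa centrifugal filter, without acidifying first. Tungsten passing the filter indicates dissolution, while retained tungsten suggests flakes or polymer-bound material.

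2. Measure reflectance on both, at the same wetness as before. If they still match fresh coupons, cold and dark storage is adequate for ten days.

3. Keep one whole as your reference, in degassed water, wrapped in foil and refrigerated. Test its flux and rejection alongside a faded coupon when you're ready.

4. Cut the other into three and hold the pieces at room temperature in small, equal volumes: aerated in light, aerated in foil, and nitrogen-purged in foil. Follow reflectance for ten days and keep the water. Fading only in light implicates photo-oxidation, fading in both aerated tubes means oxygen is enough, and similar fading in all three points to detachment.

For a quicker answer, run W 4f XPS on a faded coupon. Extra W(VI) supports oxidation, although its absence proves little because tungstate can wash away.

From now on, store coupons cold, dark and deoxygenated, and test within a few days. If it proves to be shedding, try drying fresh coupons at 60 °C for 10 minutes before storage, stopping short of dehydrating the support. That helps MoS2 coatings hold on sulfonated polysulfone blends but may not carry over to yours, so compare fading and flux with undried coupons. Otherwise, finish with a polycation layer and crosslink it if the chemistry allows.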